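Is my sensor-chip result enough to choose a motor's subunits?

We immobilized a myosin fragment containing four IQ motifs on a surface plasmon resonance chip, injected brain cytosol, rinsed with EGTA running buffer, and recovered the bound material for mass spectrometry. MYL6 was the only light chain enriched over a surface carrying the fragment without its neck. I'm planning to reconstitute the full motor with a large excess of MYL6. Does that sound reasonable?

Running buffer acts like a bead wash, leaving whichever chain dissociates slowest. You can recover no calmodulin even if the active, calcium-free motor carries mostly calmodulin. Repeat injection and rinsing in 1 mM calcium versus 1 mM EGTA, retaining candidates from either run. Then test calmodulin regardless, at 0–10 µM in EGTA gliding assays, crossed with a MYL6 series that includes zero. Excess MYL6 might compete for calmodulin's sites and cost you speed. If it does, restrict MYL6 to coexpression and use enough free calmodulin to reach the speed plateau.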